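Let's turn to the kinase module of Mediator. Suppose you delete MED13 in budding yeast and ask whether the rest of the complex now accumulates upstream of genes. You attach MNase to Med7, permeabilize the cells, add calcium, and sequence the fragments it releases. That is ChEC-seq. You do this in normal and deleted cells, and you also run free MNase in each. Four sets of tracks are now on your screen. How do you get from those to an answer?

Remember that free MNase is itself the product of a gene, and you have just mutated the transcription machinery. Its abundance and cutting may both change, in ways that equalizing read totals won't remove. Imagine that its upstream signal halves while Med7 stays put. Divide one by the other, and you announce a doubling that never happened.

So blot the proteins, and lay the scaled control tracks over each other. If either differs by genotype, find your denominator inside the fusion library. Go to the transcription end site, where nucleosomes are sparse, Mediator should be absent, and the DNA was digested in the very same tube.

For every gene, add up the signal over 500 bases upstream of the start. Divide by the signal over 500 bases centered on the end, and take log2. Mutant minus wild type gives your change. Now score free MNase that way and simply show it next door. It should sit low in both strains. If it moves as far as Med7 does, you haven't demonstrated altered binding.

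This fails when gene ends are bound or selectively open or close, and it doesn't give absolute occupancy. It has also had little testing, so compare groups of genes and check important findings by rapidly depleting Med13 while fusion levels hold steady.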